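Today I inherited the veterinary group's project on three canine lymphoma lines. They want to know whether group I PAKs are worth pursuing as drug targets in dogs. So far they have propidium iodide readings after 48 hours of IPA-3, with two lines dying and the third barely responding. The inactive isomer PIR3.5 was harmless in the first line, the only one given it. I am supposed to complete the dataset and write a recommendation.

I should test PIR3.5 in all three lines before treating it as a control. Its good behavior in one tells me nothing reliable about the others, because it can kill most of a culture that IPA-3 only modestly harms. Subtracting that as background could erase a real effect.

I will run vehicle and both compounds at 5, 10 and 20 μM for 48 hours, all at one density. If the isomer stays near vehicle, shared redox toxicity becomes less likely, though that does not prove specificity. If it kills substantially, I will report it without subtracting it or calling IPA-3 off-target. That line will depend on other controls.

Then I need to know how much drug gets in. The unresponsive line may accumulate little, and sparse cultures can accumulate more per cell. IPA-3 provides its own fluorescent signal, so at one hour I will run unstained cells on the cytometer, exciting at 405 nm and collecting at 450 nm. I will subtract the untreated mean from the treated mean and divide by cell diameter cubed. Propidium iodide can remain my viability dye because it avoids that channel.

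I will collect lysates at two hours, before dying cells lose total PAK, and blot for the canine equivalents of phospho-PAK2 Ser141 and phospho-cofilin Ser3, plus both totals. I will skip phospho-stathmin Ser16, which may not respond. Phosphorylation should fall over roughly the doses that kill.

Even that is indirect, so I also need an unrelated PAK inhibitor and a knockdown. I will judge the knockdown by remaining phospho-PAK, since most of the protein can disappear while most activity persists. I will credit PAK only if comparable, independent suppression reproduces the death.

These doses rest on limited experience with human cells, so my pilot must check both the range and antibody recognition in dog cells.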